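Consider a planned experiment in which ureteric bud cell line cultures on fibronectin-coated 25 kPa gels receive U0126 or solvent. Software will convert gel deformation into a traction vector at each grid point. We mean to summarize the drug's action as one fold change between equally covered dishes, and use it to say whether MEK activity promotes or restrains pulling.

For N grid points under cells, root mean square traction is √[Σ(tx² + ty²)/N]. Call this U for inhibited cultures and C for controls. The fold change at a given coverage is R = U/C.

One fold change can represent both nearly closed and closed sheets only if R is the same in each. Dividing the two gives

R₁₀₀/R₈₀ = (U₁₀₀/U₈₀) × (C₈₀/C₁₀₀).

For these cells and gels, the first factor is about one and the second is nearly three. R therefore almost triples with no detectable change in the inhibited cells. It also crosses one: treated cells pull less than controls at about 80% confluence and more at 100%. Matching coverage between dishes removes neither factor.

The equation contains four quantities, so the experiment needs four conditions. Grow both groups to both coverages by seeding two densities, and keep culture time and drug exposure equal. Measure them together, since the control factor could reflect differences between runs as well as any effect of confluence.

Ratios alone cannot show which factor departs from one. Plot all four absolute tractions, identify the group that changes, and report R₈₀ and R₁₀₀ separately.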